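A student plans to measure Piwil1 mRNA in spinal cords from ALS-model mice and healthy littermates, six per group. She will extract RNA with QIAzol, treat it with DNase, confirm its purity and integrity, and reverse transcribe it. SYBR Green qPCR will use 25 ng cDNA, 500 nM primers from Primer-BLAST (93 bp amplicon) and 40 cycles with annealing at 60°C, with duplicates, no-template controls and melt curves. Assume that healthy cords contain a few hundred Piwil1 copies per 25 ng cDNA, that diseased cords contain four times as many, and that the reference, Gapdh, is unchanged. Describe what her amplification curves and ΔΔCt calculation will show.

SYBR Green fluoresces when bound to double-stranded DNA, and an efficient PCR roughly doubles its product each cycle. Four times as much starting template therefore reaches the threshold two cycles sooner.

A few hundred copies is a low input, but sampling noise becomes serious only at around ten copies or fewer. At 300 copies it is roughly 6%, or about 0.1 cycle, which is tiny beside a two-cycle shift.

She should therefore see sigmoid Piwil1 curves crossing the threshold at roughly cycle 29 to 31 in healthy cords, with parallel curves about two cycles earlier in diseased cords. Gapdh will cross much earlier, at the same cycle in both groups. Duplicates should agree closely, melt curves should show a single peak, and no-template controls should stay flat or rise only very late.

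Subtracting the Gapdh Ct from the Piwil1 Ct gives a ΔCt about two cycles smaller in diseased mice. Thus ΔΔCt is about −2, and 2^(−ΔΔCt) shows an approximately fourfold increase.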